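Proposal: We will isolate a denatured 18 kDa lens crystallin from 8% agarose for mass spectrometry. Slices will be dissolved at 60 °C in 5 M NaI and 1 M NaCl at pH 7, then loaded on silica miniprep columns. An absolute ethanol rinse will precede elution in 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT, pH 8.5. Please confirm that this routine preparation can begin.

Review: My concern is the order of events. The only protective ingredient arrives in the last step, although the sample meets its harshest conditions in the first. When material alters during an early treatment, an additive that could have prevented the change will not necessarily reverse it, particularly once the material is lodged on a solid support.

In this proposal, the crystallin is heated with no reductant and meets DTT only on the silica. Under those conditions recovery is poor, even with 2% DTT in the eluent. Most of the missing protein appears to stay on the column, perhaps as aggregates crosslinked by oxidation during the melt, though that mechanism is only inferred. You would spend your lens material on a weak sample, and might blame the digest or the spectrometer.

Please amend the dissolving step before starting. Add fresh DTT or β-mercaptoethanol to about 1% while the slice is still cold, and warm it only until the gel disappears. This substantially improves elution, although the size of the gain is uncertain. Keep your salt concentrations, which give good binding. Because your protein is under about 25 kDa, also lower the pH to just below 5 for a modest further gain in binding.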